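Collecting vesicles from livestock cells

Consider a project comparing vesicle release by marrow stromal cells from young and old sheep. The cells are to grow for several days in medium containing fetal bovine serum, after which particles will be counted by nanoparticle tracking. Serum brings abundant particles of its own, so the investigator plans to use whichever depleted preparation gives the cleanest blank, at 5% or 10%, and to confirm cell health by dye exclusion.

A clean blank says nothing about whether a medium supports growth. Serum passed through a 100 kDa membrane has very few particles, but it also has little more than a tenth of its original protein. Human adipose stem cells grow poorly in it at 5% and give a reduced particle harvest. Doubling the concentration is unreliable. Adipose cells can grow at 10%, but umbilical cord stem cells multiply more slowly and lose some immunomodulatory activity while retaining normal viability and surface markers. Dye exclusion would miss such a change.

Precipitation with polyethylene glycol (PEG) removes a similar share of particles, around 95%, leaves about four times as much protein and maintains human adipose stem cell growth. To prepare the serum, combine 100 mL with 25 mL of 50% w/v PEG 6000. Let the mixture stand overnight at 4°C, then centrifuge it at 1,500 × g for 30 minutes. Discard the pellet, sterile-filter the supernatant and add it to medium at 5%. The finished medium holds 4% original serum and up to 0.5% PEG, and comparisons should allow for that dilution.

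Suitability for sheep marrow cells must be established with each serum lot. Grow cells from both age groups in untreated serum, the laboratory's existing depleted serum and PEG-treated serum, using the intended concentration and collection time. Count the cells, and measure particles in each conditioned medium and its cell-free counterpart. Residual PEG might influence how vesicles form, what they carry or how they are taken up, so any functional assay also needs a PEG-only control.

The alternative is to dilute serum to 25% and ultracentrifuge it at 120,000 × g for 18 hours, which preserves growth but leaves roughly fourfold more background. For the sheep comparison, use PEG-treated serum if both age groups grow normally and PEG alone does not shift the readout, and use ultracentrifuged serum if either test fails.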